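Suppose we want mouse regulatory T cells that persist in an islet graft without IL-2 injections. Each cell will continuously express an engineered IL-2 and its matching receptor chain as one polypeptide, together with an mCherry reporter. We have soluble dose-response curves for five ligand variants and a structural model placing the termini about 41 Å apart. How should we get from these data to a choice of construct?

Carry the weak selective variants into the fusion screen, and provisionally expect one to lead. The reason follows from what each measurement contains.

A soluble EC50 comes from adding ligand to receptors already on the surface. Sustained output, however, behaves roughly as:

signal ∝ available receptors × fraction productively engaged.

Tethering raises local concentration, so even a weak ligand can make the second factor large. Extra affinity then gains little. It might also shrink the first factor, if binding soon after synthesis triggers internalization and degradation. The potent fusion could therefore sit near the starved baseline. Neither soluble ranking nor assumed saturation accounts for this.

The remaining steps follow.

1. Engagement depends on geometry and ligand together, so cross every variant with glycine-serine and CD25-derived linkers, using 15–26 residues for this gap.
2. Output can change over time, so withdraw cytokine and measure phospho-STAT5 at 15–18 hours after transduction and around day three, against starved and fed controls.
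3. A tethered ligand may reach native receptors next door, so measure mCherry-negative neighbors too.
4. Survival reflects accumulated signaling, so select on E = day-five mCherry-positive fraction ÷ day-one fraction during withdrawal. Confirm enrichment with Bcl-2 and dye dilution.
5. Feedback requires prior signaling, so a fading peak with Socs2 and Cish induction suggests feedback. Low initial signal without their induction, despite transgene RNA, suggests an upstream block. Compare surface and total fusion protein before raising affinity, since mCherry measures neither.
6. Cells still need outside cues, so verify responses to native IL-2 and other common gamma-chain cytokines.
7. Self-support also strengthens autoreactive conventional cells, so restrict expression, for example through Foxp3 knock-in.

The degradation mechanism is untested, and support for the reversal is thin. This argument supplies no optimal affinity, and a ligand can be too weak, so let the full series decide.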